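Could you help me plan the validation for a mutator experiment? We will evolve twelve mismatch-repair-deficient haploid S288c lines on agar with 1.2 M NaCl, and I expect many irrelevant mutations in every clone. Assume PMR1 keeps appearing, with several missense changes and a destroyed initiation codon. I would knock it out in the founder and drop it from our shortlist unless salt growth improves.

That rule would discard a real driver. Evolved PMR1 alleles of both kinds confer NaCl resistance in S288c, yet the knockout grows worse than wild type. The alleles may preserve some protein or regulatory DNA, or the knockout may affect a neighbour, with neither account ahead.

Install the initiation-codon change and a missense change separately at the founder's PMR1 locus, matching any marker in the control. Spot tenfold dilutions on plain and 1.2 M NaCl agar, including founder, evolved clones and knockout. Keep PMR1 as a driver if the edited strains reproduce the resistance.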